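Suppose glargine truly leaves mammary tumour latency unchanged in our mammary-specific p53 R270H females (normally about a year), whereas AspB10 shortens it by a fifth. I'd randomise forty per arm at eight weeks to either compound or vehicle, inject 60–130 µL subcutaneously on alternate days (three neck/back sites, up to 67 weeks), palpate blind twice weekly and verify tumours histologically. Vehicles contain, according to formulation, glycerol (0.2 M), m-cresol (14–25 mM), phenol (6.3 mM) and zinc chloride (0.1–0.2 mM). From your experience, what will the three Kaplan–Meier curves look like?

I have no animal experience of my own, but I can reason from your premises. My first question is whether roughly 235 injections could move the baseline through handling stress, irritation or preservatives. Each delivers at most about 0.35 mg of m-cresol and 0.08 mg of phenol, which are rapidly conjugated and excreted, and each site gets about six days' rest. Stress might shift latency somewhat, but all arms share it. To change the pattern, the procedure would have to swamp a ten-week effect, or the small formulation differences would have to produce one. Neither seems likely.

I also wonder about losing mice to other causes. If yours is the usual lox-stop-lox allele, unrecombined tissues have only one working p53 copy, so some lymphomas and sarcomas may occur, possibly at injection sites. Histology will separate these from mammary carcinomas, and I would censor them, along with any hypoglycaemic deaths. At tolerated insulin doses, such losses should mainly thin the tails, whereas distorting the comparison would take heavy, early losses in one arm.

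So I expect all three curves to stay near 100% mammary tumour-free for the first several months and then descend in steps. Vehicle and glargine should run together, perhaps crossing by chance, with medians near 52 weeks. AspB10 should fall earlier, with a median near 42 weeks, and stay below them through most of the decline. If your one-year latency means age, those medians are roughly 44 and 34 weeks after randomisation. With forty per arm, each could wander by a few weeks, and the curves may converge near the bottom, but I would expect two overlapping curves with AspB10 about ten weeks to their left.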